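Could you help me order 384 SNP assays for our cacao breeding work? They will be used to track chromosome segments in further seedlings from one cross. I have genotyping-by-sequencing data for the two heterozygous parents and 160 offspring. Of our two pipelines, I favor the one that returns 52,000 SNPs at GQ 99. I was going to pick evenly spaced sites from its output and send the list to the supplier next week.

Establish which sites really segregate before spacing them, or you may buy many assays for monomorphic positions. A few false heterozygotes are enough to create a SNP, even at GQ 99, and agreement between pipelines at real markers won't reveal this.

First, clear both outputs of poor or unrelated samples, repeats, fixed alternative sites and sites below 80% called. Calculate each site's heterozygous fraction (Ho) and minor allele frequency (MAF).

Next, tally errors by cross type. Ho below 0.2 implies AA×AA, so every minor-allele call is an error. These sites are the main threat to your order. Above 0.8, count homozygous offspring and heterozygous parents. In between, count minor homozygotes and inconsistent parents if MAF is at most 0.37, and homozygous parents otherwise.

Try several GQ thresholds, and choose a pipeline by comparing each tally at equal numbers of calls in that middle range.

Finally, pick your 384 from sites with Ho around 0.4–0.6 and consistent parents. Before paying, check that they form ten linkage groups matching cacao's chromosomes.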